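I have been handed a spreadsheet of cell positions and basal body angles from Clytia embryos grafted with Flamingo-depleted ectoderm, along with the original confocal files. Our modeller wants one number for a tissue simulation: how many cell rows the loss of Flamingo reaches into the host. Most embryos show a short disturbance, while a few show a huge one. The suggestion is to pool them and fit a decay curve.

Those few huge disturbances would dominate my fit, and they may have nothing to do with Flamingo. A badly incorporated graft can itself act as an aboral pole, with host cells relaying its influence far away. I could end up giving the modeller the reach of a surgical defect.

The spreadsheet cannot settle this, so I will start with the actin stacks, filenames masked and basal bodies off. Side views will reveal raised grafts, and surface views will reveal rosettes or smooth rims of stretched cells. Only grafts free of all three signs, judged against ungrafted tissue, will enter the estimate. I also need matched control grafts and a count of exclusions per treatment.

Pooling directions is wrong too. Flamingo loss should reverse the aboral neighbours and leave oral and lateral ones normal, so I will estimate reach by sector within each embryo. Grafts beside the Wnt3 source may show no reversal, and I must not enter those as zero reach.

That expected pattern is thinly documented. My number stays provisional until flat, injected mosaics support it.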